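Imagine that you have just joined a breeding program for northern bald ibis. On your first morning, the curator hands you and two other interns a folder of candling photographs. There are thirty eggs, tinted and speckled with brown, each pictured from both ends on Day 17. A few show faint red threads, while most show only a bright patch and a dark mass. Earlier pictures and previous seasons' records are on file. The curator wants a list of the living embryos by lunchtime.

Your instinct will be to hunt for those red threads, because that is how we learn on chicken eggs. But fine detail is easily lost between a speckled shell and a camera. Demand vessels and you will condemn healthy embryos. Wait for a blood ring and you may overlook dead ones.

Look at the bright patch at the blunt end. That is the air cell, and its edge is your best clue. If it meets the dark contents in a clean, smooth line, write "alive." If it fades into them, write "not alive," since decomposition smears that line and infertile eggs lack it too. If the photograph is bad, write "unreadable."

When you hesitate, turn to the pointed end and look for an evenly dark shadow with a definite outline. Size alone tells you little, because rotten yolk also casts a big shadow.

The evidence here is narrow, and young living eggs have soft edges too. Check in past eggs that hatched that the line is dependable by Day 17. Beginners often disagree, so the curator must recandle anything you reject.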